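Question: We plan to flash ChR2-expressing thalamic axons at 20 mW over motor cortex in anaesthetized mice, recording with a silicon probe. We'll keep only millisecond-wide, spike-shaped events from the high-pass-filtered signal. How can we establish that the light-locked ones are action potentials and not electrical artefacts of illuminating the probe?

Best answer: Controls of this sort block the biology and see what remains. They can mislead when the expected extent of the block comes from a different preparation. Tetrodotoxin (TTX) abolishes light-evoked release in slices, yet in vivo, at your power, direct synaptic potentials persist without the 4-aminopyridine that slices need. The reason is unknown.

That could fool you only if surviving synaptic potentials counted among your events. You are keeping fast spikes, which need the sodium channels that TTX blocks, however much transmitter is released.

Use the ordinary TTX control, then. Apply 1 mM to the surface, wait until spontaneous firing stops at the recording depth, and repeat the flashes. Action potentials will vanish and artefacts will remain.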